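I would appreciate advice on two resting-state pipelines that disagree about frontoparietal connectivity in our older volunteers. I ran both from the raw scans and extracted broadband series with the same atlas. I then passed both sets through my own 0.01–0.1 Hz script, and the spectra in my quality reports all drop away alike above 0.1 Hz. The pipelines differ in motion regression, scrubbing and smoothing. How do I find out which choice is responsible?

You can go straight to testing those three choices. A list of documented differences misleads when someone else has prepared the files and a labelled step never ran, leaving one pipeline's "filtered" output identical to its unfiltered output. That calls for comparing variants and matching the filtering first. Here you applied a single filter yourself, and your spectra show that it acted equally on both sets.

Start by converting correlations with z = arctanh(r) and averaging over the frontoparietal edges. Subtract one pipeline's value from the other's within each volunteer to get your baseline gap.

Now rerun the first pipeline three times, borrowing the second's motion model in one run, its scrubbing rule in another and its smoothing kernel in the last. Keep the volunteers, atlas and filter fixed. For each swap, report the mean change in the paired gap with a confidence interval. The swap that closes most of it is your leading explanation. Because the steps can interact, finish by swapping all three together and checking whether the pipelines then agree.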